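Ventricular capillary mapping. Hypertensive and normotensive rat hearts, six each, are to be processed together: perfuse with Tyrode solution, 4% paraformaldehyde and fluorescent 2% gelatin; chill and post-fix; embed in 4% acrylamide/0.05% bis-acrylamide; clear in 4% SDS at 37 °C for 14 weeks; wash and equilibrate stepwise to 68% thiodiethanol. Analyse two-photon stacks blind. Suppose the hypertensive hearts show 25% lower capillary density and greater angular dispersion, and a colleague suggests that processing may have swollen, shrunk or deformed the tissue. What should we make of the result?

I would expect these hearts to change size along the way, since hydrogel-embedded tissue swells in SDS and contracts again in thiodiethanol. That makes absolute diameters and densities uncertain relative to the living heart. But both groups go through the same steps together, so a shared change in scale cancels in their ratio.

Could hypertensive tissue respond differently? To produce a 25% deficit in capillaries per unit area or length per unit volume, it would have to end up about 15% larger in linear dimensions than the controls. That is a large difference between two sets of fixed myocardium in the same gel. I would guess at a few percent, roughly, and the extra collagen in hypertensive hearts should, if anything, restrain swelling and hide some of the deficit.

Then I consider the angles. Uniform swelling or shrinkage leaves them unchanged. Unequal swelling along and across the fibres could alter their spread, but it would again have to differ appreciably between groups. Local warping is also possible, although fixation, the supporting gel and stepwise equilibration all limit it, and I see no reason for it to single out hypertensive hearts.

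I would therefore read the result as a real reduction in capillary density with less orderly alignment, consistent with hypertensive remodelling. Enlarged myocytes push capillaries apart, so lower density need not mean that vessels were lost. I would report the absolute dimensions as those of cleared tissue, but processing is an unlikely explanation for the group difference.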